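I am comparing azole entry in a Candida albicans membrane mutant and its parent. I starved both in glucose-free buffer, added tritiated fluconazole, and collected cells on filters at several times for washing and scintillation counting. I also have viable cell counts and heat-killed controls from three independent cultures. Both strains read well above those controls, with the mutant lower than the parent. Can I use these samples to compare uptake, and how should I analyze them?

A quick verdict that starvation spoiled these samples would waste usable data. That worry applies to imaging coumarin-tagged azoles, which may give no visible signal unless cells are in growth medium. You counted radiolabeled fluconazole, which is measurable in starved cells, and your readings exceed background.

Proceed normally. Subtract the matching heat-killed counts, convert to picomoles using counting efficiency and specific activity, and divide by viable cell number. Compare the early slopes across your independent cultures, and report them as uptake in energy-depleted cells, where pumping is minimal.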